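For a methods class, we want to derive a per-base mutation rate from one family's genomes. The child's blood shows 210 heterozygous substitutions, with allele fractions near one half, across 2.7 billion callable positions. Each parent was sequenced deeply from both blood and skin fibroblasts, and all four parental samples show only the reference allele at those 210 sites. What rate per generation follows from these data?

The usual calculation divides new variants by inherited bases, and it fails if a deletion in a parent's blood hides transmitted alleles, creating a regional cluster of false mutations. Such alleles would remain heterozygous in skin. Here both parents' fibroblasts lack them too, so the count stands.

With L callable positions, the child inherits 2L bases. If each mutates with probability μ, the expected count is n = 2Lμ. Hence μ = n/(2L) = 210/(5.4 × 10⁹), or about 3.9 × 10⁻⁸ per base per generation, roughly three times the typical rate.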